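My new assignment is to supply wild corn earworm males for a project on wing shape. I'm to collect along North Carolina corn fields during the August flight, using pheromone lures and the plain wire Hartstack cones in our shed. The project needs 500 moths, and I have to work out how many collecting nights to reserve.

The plain wire is what catches my attention. Males notice trap shade even in the dark, and white cheesecloth brings in more at fields like ours. I could get about 40 percent more, 80 percent more or five times as many. Since the cause of those differences isn't known, I won't reserve nights on the fivefold hope.

I'll fit white or yellow cloth over both cone and collector, then rotate those traps against plain ones for six nights. If a cloth keeps winning, every trap gets it. Failing that, I'll stay with wire.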